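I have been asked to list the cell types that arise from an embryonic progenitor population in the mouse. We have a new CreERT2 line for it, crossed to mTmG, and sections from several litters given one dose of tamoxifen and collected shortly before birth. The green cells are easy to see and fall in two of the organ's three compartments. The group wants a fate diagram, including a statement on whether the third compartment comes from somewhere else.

I should compare mTmG with a second reporter, such as R26R-EYFP, before leaving any branch off that diagram. A single pulse gives Cre little time to act, and reporters at the same Rosa26 locus can then differ more than tenfold in how many cells recombine. Brightness only helps me see the cells that did. A real descendant population could look blank beside two vividly labeled ones.

I will cross driver heterozygotes to EYFP/mTmG mice, so littermates inherit one reporter or the other and share a tamoxifen exposure. By flow cytometry, I will divide labeled cells by live cells, then take the ratio between reporters separately in each of several litters. I cannot assume which will win with a new driver.

Using the more efficient reporter, I will search thick, anti-GFP-stained confocal sections of the third compartment. Any new fate needs independent markers, a check of driver expression at induction, and tamoxifen-free controls. Until then, my legend will say that labeling was not detected there, but limited recombination means a contribution cannot be excluded.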